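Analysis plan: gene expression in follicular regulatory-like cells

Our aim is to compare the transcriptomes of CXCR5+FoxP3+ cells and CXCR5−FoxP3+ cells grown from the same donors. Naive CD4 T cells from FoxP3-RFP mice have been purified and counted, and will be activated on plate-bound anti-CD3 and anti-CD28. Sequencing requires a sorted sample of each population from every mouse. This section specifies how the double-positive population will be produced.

Supplement the medium at activation with only TGF-β, anti-IFN-γ and anti-IL-4, starting at 5 ng/mL, 10 µg/mL and 10 µg/mL respectively. Sort from that same culture on day 3.5, confirming FoxP3 intracellularly in an aliquot.

No separate CXCR5-inducing stage is needed, because TGF-β drives both markers while endogenous IL-2 sustains FoxP3. Supplying more IL-2 would repress CXCR5. Neutralising it, or adding IL-6 and IL-21, would deplete the FoxP3+ cells we intend to sequence. Budget for about 40% double-positives, and verify this in a pilot because the supporting evidence is narrow.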